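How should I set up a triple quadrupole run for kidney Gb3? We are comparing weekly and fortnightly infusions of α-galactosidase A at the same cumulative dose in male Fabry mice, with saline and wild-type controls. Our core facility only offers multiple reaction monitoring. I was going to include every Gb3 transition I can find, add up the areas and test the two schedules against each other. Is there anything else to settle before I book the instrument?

Fabry mouse kidney contains Gb3 with one or two extra ceramide hydroxyls, and those species hardly fall when enzyme is infused. Expect something like half the untreated total to persist. Adding everything together puts that constant into both groups and drags their ratio toward one, whichever instrument you use. Judge your schedules on non-hydroxylated Gb3, as follows.

1. Build transitions for zero, one and two extra hydroxyls across roughly C16 to C26, including unsaturated chains. Ordinary d18:1/16:0 Gb3, neutral mass 1023.67, belongs to the zero class. Add 15.9949 Da per hydroxyl, and shift any product ion that retains it. You cannot recover an omitted transition afterward.

2. Check your adducts. A potassium adduct lies only 0.021 Da from the sodium adduct with one more hydroxyl, and a quadrupole cannot separate those precursors. If you monitor sodium adducts, confirm identities by retention time.

3. Run pooled extracts from saline and treated kidneys, then lock the species list and class assignments.

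4. Quantify every species against the internal standard, divide by protein, and calculate three class sums for each mouse.

5. Log-transform the non-hydroxylated sums, find the mean difference between schedules and its confidence interval, and back-transform. This ratio is your main result.

6. Report 100 × treated/saline for each class and for the total. Hydroxylated Gb3 still counts as storage.

7. Verify that both hydroxylated classes sit near saline levels. A schedule that lowers them is worth reporting in its own right. Also regroup by chain length and double bonds to see whether hydroxylation explains the response best.

8. Look at your wild types, which normally have some kidney Gb3. If both schedules bring the responsive class down to their level, you need a lower dose to rank them.

Support for this pattern is limited to short courses in males, and improved discrimination is a mathematical expectation, so those checks matter.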